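Labels that travel make their sources look more widespread than they are. That is what I take from today's reading on roots. An mCherry reporter is directed to the endoplasmic reticulum, but some stays free, for reasons still uncertain, and slips into adjoining cells. They glow faintly and get scored as expressing. The general trouble is that possessing a product doesn't prove having made it.

Now for my own task.

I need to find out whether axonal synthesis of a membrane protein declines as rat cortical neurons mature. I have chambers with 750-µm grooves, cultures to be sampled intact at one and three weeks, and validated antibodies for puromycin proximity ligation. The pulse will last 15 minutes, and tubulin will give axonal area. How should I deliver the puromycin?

I too want to locate production from a product that may be mobile. If I label everything, cell bodies become the bright root cells and axons their neighbours. Both ages could read too high, and a change in export might masquerade as a change in local synthesis. The botanists can spot borrowed protein because it fills the nucleus. I have no such clue, so I must control the delivery.

A somatic pulse alone can produce axonal puncta across these grooves in 15 minutes, perhaps by fast transport, though that is unproven. I'll therefore add puromycin only to axons, keep their fluid volume lower, and fix immediately. At each age I'll confirm unlabelled cell bodies, measure crossover in soma-only sister chambers, and get background from inhibitor-pretreated axons. Then I'll compare axon-only densities above background at matched distances, without subtracting the crossover.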